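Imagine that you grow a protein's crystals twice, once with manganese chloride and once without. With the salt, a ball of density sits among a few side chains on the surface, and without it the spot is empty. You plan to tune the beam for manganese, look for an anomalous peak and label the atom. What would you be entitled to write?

So far, you know which salt fills the site, and that does not tell you which element is in it. Such a site can give a stronger signal at the zinc edge, and may hold zinc that you never added. Finding manganese leaves a mixture open.

Would one more map at the zinc edge settle it? No, because manganese scatters there as well, and peak heights in σ move with the noise. You recognize an element by the step in its signal as you cross its edge.

So take a fluorescence spectrum at about 12 keV and see which metals are in the sample. If zinc is among them, use one crystal to collect at 9.60 and 9.70 keV, and then at 6.50 and 6.60 for manganese. Do likewise for any other metal you see. Keep the phases and resolution the same, and scale the maps together, trying ordered sulfurs first. Then count the steps at your site. If there is one, write down that element, and if there are more, write down a mixture.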